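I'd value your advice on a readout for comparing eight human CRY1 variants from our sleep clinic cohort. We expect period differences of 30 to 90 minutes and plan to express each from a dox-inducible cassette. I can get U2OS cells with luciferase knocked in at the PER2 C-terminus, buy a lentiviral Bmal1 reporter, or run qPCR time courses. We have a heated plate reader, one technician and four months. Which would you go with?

I'd buy the lentiviral Bmal1 reporter, with destabilized luciferase, and use ordinary U2OS cells. It can resolve 30 minutes with replication and leaves PER2 untouched. The knock-in puts luciferase near PER2's CRY-binding region, which could distort differences between variants, so I'd reserve it for a second readout. qPCR is too coarse for these shifts, though useful for checking target repression.

1. In month one, make a single stable reporter pool and confirm that your reader gives a well-to-well period SD of about 20 minutes or less.

2. In month two, derive pools carrying each variant, wild-type CRY1 or empty cassette, at an MOI around 0.3.

3. Titrate dox from 0 to 100 ng/mL and match CRY1 protein by western blot, since expression level itself changes period. Compare at equal dox too, so you don't hide stability differences.

4. In month three, run at least three independent experiments with six to eight wells per condition. Synchronize with 100 nM dexamethasone, then read sealed white plates every 20 to 30 minutes for six days in HEPES-buffered medium with 0.1 to 0.5 mM luciferin. Randomize positions and avoid edge wells.

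Compare each variant's dox-induced shift with wild type's, including CRY1 Δ11 as a long-period control. Month four is for repeats, or rescue in CRY1-knockout cells if endogenous protein masks the differences, so source those early.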